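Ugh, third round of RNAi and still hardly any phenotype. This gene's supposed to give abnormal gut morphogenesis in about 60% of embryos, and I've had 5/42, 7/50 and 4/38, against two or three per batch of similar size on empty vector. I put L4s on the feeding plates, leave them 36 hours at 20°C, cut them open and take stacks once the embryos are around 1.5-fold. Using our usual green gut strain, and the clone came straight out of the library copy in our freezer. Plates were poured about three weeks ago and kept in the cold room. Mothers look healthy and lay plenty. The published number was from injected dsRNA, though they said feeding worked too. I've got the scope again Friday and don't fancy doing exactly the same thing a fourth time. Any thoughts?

At 12% against about 6% on empty vector, this looks like weak knockdown, and I'd suspect the three-week-old IPTG plates first. The clone could also be wrong, which is common in libraries, or feeding may just be much weaker than injection for this gene.

Today, streak the clone, send it for sequencing as soon as you have colonies, and pour plates with fresh 1 mM IPTG and 25 µg/ml carbenicillin. Grow cultures for 6 to 8 hours in ampicillin without tetracycline, seed, and induce overnight at room temperature. Feed L4s for 48 hours if Friday allows.

Put a positive control such as pos-1 on both old and new plates. Nearly all its embryos should die, so survival only on the old plates implicates them, although such a sensitive control can miss a partial loss of induction.

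If you or a neighbor can inject, that's your best chance for Friday. Make dsRNA from the published region, inject 15 to 20 young adults at about 1 µg/µl, and dissect 24 hours later. If only injection works, drop feeding. If both fail, compare your strain, temperature and scoring stage with the published ones, then try an rrf-3 background or a mutant allele. If the defect involves anterior ring rotation and your green marker is nuclear, score with membrane markers, because nuclei can look normally dorsal and ventral in rings that never turned. Let some embryos develop further too, since the defect may be clearer after 1.5-fold.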